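A green ring around a chloroplast is easily mistaken for a fluorescently tagged protein in its envelope. Yet the chloroplast itself can glow at the same settings, so untagged cells may show the ring too.

In lamp-lit brain slices, recordings with the voltage indicator Archon1 can fade quickly despite its reputation for stability. The tissue's own glow, which is averaged in, is possibly what fades. In both cases, the detector cannot tell target from surroundings.

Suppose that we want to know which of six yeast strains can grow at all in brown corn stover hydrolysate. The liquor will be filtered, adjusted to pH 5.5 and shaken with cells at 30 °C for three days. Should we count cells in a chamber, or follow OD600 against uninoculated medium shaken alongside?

Here too, one reading combines two sources, and any shift in the background is credited to the target. Yeast turbidity corresponds to the tag, and the brown colour to the tissue's glow. If colour disappears, slow growers could be rejected.

For these yeasts that is only a suspicion. However, wild-type and tolerant *Clostridium thermocellum* can lighten poplar hydrolysate enough to read negative against such a blank, so a flat trace can conceal growth. Choose counting, at inoculation and daily. Before switching to OD600, spin samples of each culture and compare their supernatants with the blank throughout. If they differ, subtract each sample's own supernatant reading.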